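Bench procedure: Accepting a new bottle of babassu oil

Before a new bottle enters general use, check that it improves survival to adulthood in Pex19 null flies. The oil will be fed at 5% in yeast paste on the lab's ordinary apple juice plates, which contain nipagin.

1. Take ordinary plates. Nipagin masks rescue by synthetic C12:0 and C14:0 triacylglycerols in this mutant, but natural babassu oil rescues with it present, so special agar is unnecessary.
2. Prepare babassu paste, plain paste for a baseline, and 5% coconut oil paste as a positive control.
3. Seed five plates of 25 first-instar mutants per diet for replication. Repeat with healthy larvae to detect harm.
4. Compare adult yields by plate. Accept the bottle when it clearly outperforms plain paste without harming healthy flies.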